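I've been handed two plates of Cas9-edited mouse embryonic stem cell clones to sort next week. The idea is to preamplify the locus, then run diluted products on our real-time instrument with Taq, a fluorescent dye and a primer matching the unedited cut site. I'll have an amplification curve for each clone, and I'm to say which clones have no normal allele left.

What would a rising curve actually tell me? Only that Taq extended the primer, and at 1.5 mM MgCl₂ it can do that on a small indel too. Reading fluorescence doesn't change the priming, so I could throw away good biallelic clones.

I know that 0.8–1.0 mM suppresses most indels near the cut in mouse genes. Our ready-made mix already contains magnesium, so I'll need magnesium-free buffer and separate dye. I'll cover 0.75–1.5 mM, closely spaced below 1.0, without changing the dNTPs. Extra heat at annealing can suffice as well, and labs haven't all seen the same thing, so I'll also run a gradient in the ordinary mix that takes in Tm +4 °C.

For controls I want equal inputs of preamplified parental DNA, a sequenced clone with a one-base indel by the cut, and that clone with 1% parental product added. The last one stops me from mistaking a starved reaction for a selective one.

I'll run both plates wherever the mutant trace stays flat on repeats while the 1% trace rises, then sequence the flat clones whose preamplification worked.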